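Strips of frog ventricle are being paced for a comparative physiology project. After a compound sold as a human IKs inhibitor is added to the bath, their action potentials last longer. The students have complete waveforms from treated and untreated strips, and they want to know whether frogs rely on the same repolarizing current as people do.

Split the duration at 80% repolarization into two parts, APD80 = APD25 + (APD80 − APD25), and find which part grew. The reason follows from how voltage falls.

Since dV/dt = −I/C, crossing a voltage interval ΔV takes roughly C × ΔV/I, where C is capacitance and I is net outward current. Either less outward or more inward current therefore adds time, and the total cannot distinguish them. IKs builds slowly and helps drive the final descent, so blocking it should enlarge APD80 − APD25 beyond any drift in untreated strips.

Removing a current k multiplies the crossing time by about I/(I − k), which rises as I shrinks. IKs block should thus matter more after IKr block. Apply 10 µM E4031 for 30 minutes, confirm stable prolongation, and add the compound on top.

Both predictions assume that the compound blocks the channel. JNJ303 barely blocks the zebrafish version and meets neither prediction there, yet still prolongs APD80. These patterns are not assured in frogs, so also confirm inhibition of frog Kv7.1, with and without KCNE1, in oocytes before crediting IKs.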